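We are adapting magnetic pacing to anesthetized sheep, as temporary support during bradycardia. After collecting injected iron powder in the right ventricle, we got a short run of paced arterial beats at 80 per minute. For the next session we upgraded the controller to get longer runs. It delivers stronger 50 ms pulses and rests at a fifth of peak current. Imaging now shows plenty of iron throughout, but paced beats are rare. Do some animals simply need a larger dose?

Before adding iron, try the dose already in the heart with the resting current set to zero. If pacing returns, you have shown that enough particles were present and that the new waveform was responsible.

At 80 per minute your cycle lasts 750 ms, so give a square 50 ms pulse followed by 700 ms with no field. Look at the actual coil current on an oscilloscope, and make sure the core is a low-coercivity material. Judge the outcome by arterial beats locked to the pulses, as the ECG is unreliable during switching.

Good retention with poor capture is just what a resting field tends to produce. The likely stimulus is powder slamming into the wall after it has had time to relax away. Powder held there continuously only changes how hard it pushes, so stronger peaks need not help. Cutting the off period very short causes similar trouble.

You will have to tolerate losing some powder. That may matter less in a large heart, though evidence is sparse and you should measure the duration in sheep yourself. Monitor coil temperature as well.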